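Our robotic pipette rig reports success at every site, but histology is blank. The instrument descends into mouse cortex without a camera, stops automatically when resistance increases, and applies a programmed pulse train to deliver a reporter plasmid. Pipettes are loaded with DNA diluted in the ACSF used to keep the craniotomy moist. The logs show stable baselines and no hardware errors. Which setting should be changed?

Change the fill before the software. Dilute the plasmid in potassium gluconate internal solution, because ACSF can permit normal detection while producing no labelled neurons. The robot logs contact and pulse delivery, and neither demonstrates expression. Then set it to halt at an 8–10% resistance increase and to require spikes before electroporating, evoking them from silent cells with single 2–5 ms pulses of 10–200 nA. Only one laboratory's work underlies the solution choice, so examine two or three brains before resuming full runs.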